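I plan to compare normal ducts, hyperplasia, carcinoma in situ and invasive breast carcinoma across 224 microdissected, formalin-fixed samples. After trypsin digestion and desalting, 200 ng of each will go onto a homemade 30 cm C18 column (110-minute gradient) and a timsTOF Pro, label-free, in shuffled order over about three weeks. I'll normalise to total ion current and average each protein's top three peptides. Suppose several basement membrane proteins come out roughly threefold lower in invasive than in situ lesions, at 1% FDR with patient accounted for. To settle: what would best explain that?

Three weeks is long enough for a homemade column to age and for instrument sensitivity to drift, so that deserves a look first. To create this result, though, drift would have to affect these peptides about threefold relative to the total signal, and the invasive samples would have to cluster in the affected runs. Shuffling 224 samples makes that clustering very unlikely, and total ion current normalisation removes much of any general sensitivity change. What remains should mainly add scatter.

Normalisation could also mislead if invasive samples contained so much additional protein of other kinds that everything else was diluted. A threefold fall would require that extra material to supply about two thirds of the signal, and most ordinary cellular proteins would fall too. That is unlikely in microdissected lesions that both consist largely of carcinoma cells, and ratios near one for the bulk of proteins would exclude it.

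The dissection boundary matters more. Basement membrane lies at the rim of an in situ lesion, so the amount collected depends on duct size and where the cut runs. This can alter the size of the difference. However, cutting inside the rim would remove basement membrane from the in situ samples and shrink the contrast. Including it captures a structure that really does surround in situ lesions and is largely missing from invasive nests.

The best explanation is therefore a real loss of basement membrane with invasion. In situ carcinoma retains a largely continuous layer and the myoepithelial cells that help produce it, whereas invasive carcinoma loses those cells and has fragmented or absent basement membrane. Report it as roughly threefold lower relative abundance in the dissected tissue. These data cannot separate degradation from reduced deposition, but a parallel fall in myoepithelial markers such as keratin 14 and calponin would support the reading.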